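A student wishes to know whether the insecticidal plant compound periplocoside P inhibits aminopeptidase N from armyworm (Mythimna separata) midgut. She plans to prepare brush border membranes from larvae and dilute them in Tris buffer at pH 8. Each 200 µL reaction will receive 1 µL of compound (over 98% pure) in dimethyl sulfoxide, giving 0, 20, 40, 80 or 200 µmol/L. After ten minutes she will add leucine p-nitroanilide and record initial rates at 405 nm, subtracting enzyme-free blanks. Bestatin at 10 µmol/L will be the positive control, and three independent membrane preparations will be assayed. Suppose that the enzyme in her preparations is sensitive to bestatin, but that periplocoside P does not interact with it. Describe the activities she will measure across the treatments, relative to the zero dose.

A compound that does not interact with aminopeptidase N should leave the rate of p-nitroaniline release unchanged at every dose, while bestatin should lower it.

The solvent could upset this expectation if it affected the enzyme and differed in amount between treatments. However, 1 µL in 200 µL is only 0.5% dimethyl sulfoxide, a level that generally has little effect on such enzymes. The same volume is also added at every dose, including zero, so any small solvent effect is already in the reference rate. It cannot create a dose response, and it is far too slight to suppress the activity so much that inhibition would be hidden.

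The straightforward expectation therefore holds. Blank-corrected activities at 20, 40, 80 and 200 µmol/L periplocoside P will all be about 100% of the zero-dose value, with ordinary assay scatter and no downward trend. The three preparations may differ in absolute rate, but each will give a flat profile. Bestatin will reduce activity markedly, confirming that the assay can detect inhibition.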